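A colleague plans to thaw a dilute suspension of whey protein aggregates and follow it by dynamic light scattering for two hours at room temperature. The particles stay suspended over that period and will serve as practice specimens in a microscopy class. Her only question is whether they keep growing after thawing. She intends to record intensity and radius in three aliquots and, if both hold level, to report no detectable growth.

Run the measurement as she proposes. Following aggregate growth is something light scattering does well, and recording radius alongside intensity from the first time point will show whether these particles enlarge during the two hours.

A level trace becomes misleading when someone takes it as evidence that protein survived freezing. A sensitive enzyme can be almost wholly converted into micron-sized aggregates before the first reading, and the signal then stays constant because those aggregates have stopped growing. Anyone choosing a protective additive or reporting recovery therefore has to centrifuge the thawed sample and compare the supernatant with a never-frozen control.

Her question, however, concerns only what the suspended particles do after the thaw. Whether freezing took a little of the dissolved protein or nearly all of it, the trace still answers that question. Measuring the sedimented fraction would supply a number that she has no use for.

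The plan needs no change. She should report steady radii and intensity as no detectable aggregate growth over two hours at room temperature.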